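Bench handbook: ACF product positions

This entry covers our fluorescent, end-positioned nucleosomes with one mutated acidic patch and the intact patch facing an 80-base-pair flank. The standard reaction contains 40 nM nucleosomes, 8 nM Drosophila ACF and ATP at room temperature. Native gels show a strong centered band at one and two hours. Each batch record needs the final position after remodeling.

Follow the reaction for about 90 hours, with an excess-enzyme tube alongside.

1. Sample at 0, 1, 4, 16 and 60 minutes, then 4, 17, 48 and 90 hours. With scarce ACF, centered intermediates linger before moving endward.
2. Run 100 nM ACF in parallel, adding 15- and 30-second samples, to reveal the likely destination sooner.
3. Record an endpoint only when late samples several-fold apart match each other and the excess-enzyme result, since early plateaus mislead. Otherwise, record only the direction.
4. Pilot each enzyme preparation, because this timing rests on qualitative evidence.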